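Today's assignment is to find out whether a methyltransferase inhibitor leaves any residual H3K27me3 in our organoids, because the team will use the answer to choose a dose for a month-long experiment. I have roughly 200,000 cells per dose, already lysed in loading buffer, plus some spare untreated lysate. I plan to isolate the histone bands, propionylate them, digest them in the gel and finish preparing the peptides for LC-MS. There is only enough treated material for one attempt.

The dose decision rests on a faint peak, so anything that weakens it could make partial inhibition look complete. My input clears the roughly 100,000 cells needed for full coverage of the K27/K36 peptide. My larger concern is the phenyl isocyanate step. If I borrow the solution protocol, with its 1% stock and one-hour reaction, part of my gel extract will stay unlabeled and that faint peak will shrink further. I have no grounds to trust a longer incubation by itself.

I will extract with 50% and then 100% acetonitrile, with no formic acid, and concentrate below 3 µl. Water to 9 µl and 1 µl of 1 M triethylammonium bicarbonate will give me 10 µl. The essential addition, made in the hood, is 3 µl of fresh 5% (v/v) phenyl isocyanate in acetonitrile, followed by 90 minutes at 37 °C.

Only one laboratory's experience supports these settings. I will therefore take the spare lysate through everything first and compare labeled with unlabeled signal before committing the dose series.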